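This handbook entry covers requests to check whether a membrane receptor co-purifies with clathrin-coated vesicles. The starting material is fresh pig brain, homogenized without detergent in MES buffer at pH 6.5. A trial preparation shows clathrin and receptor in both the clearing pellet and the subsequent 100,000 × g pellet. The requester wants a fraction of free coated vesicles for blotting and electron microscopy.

In infected leaves, a 30,000 × g pellet deserves priority for capturing effector with clathrin, probably because plant coats linger on larger endosomes. This sample is mammalian, and its endocytic vesicles uncoat rapidly before fusing with endosomes. Free coated vesicles are also the stated target, so follow the conventional preparation.

1. Keep the homogenate cold in its mildly acidic buffer, because these conditions help preserve coats.
2. Perform the usual clearing spin and retain the supernatant. Some clathrin will pellet with large membranes and unbroken material, which is no reason to change fractions.
3. Spin the supernatant at 100,000 × g for about an hour, because small coated vesicles need high speed to sediment.
4. Resuspend gently and enrich by the standard Ficoll and sucrose separation, since the crude pellet also contains smooth membranes.
5. Blot for clathrin, receptor and contaminating organelles, and inspect the material by electron microscopy. Receptor that follows intact coated vesicles through purification supports association, whereas its presence in a crude pellet does not establish it.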